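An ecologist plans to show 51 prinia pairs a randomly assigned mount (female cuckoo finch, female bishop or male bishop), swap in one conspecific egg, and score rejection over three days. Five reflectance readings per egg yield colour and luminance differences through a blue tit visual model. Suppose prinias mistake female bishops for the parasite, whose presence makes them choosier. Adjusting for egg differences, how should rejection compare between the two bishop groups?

If prinias take a female bishop for the parasite, I would expect that mount to lower their threshold for rejecting an odd egg. A male bishop in breeding plumage looks quite different and should leave the threshold alone.

I do wonder about borrowing blue tit vision, since prinias could be violet-sensitive rather than ultraviolet-sensitive. That would misestimate some colour differences, but to create or reverse a treatment effect, the errors would have to differ systematically between groups. Mounts are assigned randomly and the same model is applied to every egg, so I expect only some extra noise. Much of the variation in egg colour also lies at wavelengths both systems see, and luminance depends on double cones, which this distinction barely affects. Rerunning the calculation with a violet-sensitive model would be an easy check.

I therefore expect more rejection after the female bishop than after the male bishop at a given colour and luminance difference, at a rate close to that following the female cuckoo finch. In a logistic model, the gap should be clearest for moderately mismatched eggs, although roughly 17 pairs per group will estimate its size only loosely.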